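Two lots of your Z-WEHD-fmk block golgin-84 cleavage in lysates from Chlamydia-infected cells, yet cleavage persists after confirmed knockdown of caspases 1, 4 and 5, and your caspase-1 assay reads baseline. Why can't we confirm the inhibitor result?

The inhibitor is most likely blocking CPAF, a chlamydial protease that cleaves golgin-84 and is a known off-target of Z-WEHD-fmk. Your knockdowns and baseline caspase-1 reading are therefore probably correct.

The cleavage itself may also be happening after harvest. CPAF remains active in ordinary lysis buffers, even on ice with standard inhibitor cocktails, and golgin-84 cleavage largely disappears when this is prevented.

- Check the lysis first. Harvest parallel infected wells in your usual buffer and directly in fresh 8 M urea or hot 1 to 2% SDS, without trypsinising. If the fragments disappear with denaturing lysis, they formed during preparation.
- Verify that CPAF has been stopped. Incubate each infected extract with uninfected lysate for 30 minutes at 37 °C. Loss of the added intact golgin-84 reveals residual activity.
- Confirm the enzyme. A CPAF-null strain with its matched control is the best test. Otherwise, check whether recombinant CPAF reproduces the Z-WEHD-fmk-sensitive cleavage, or compare lactacystin, which inhibits CPAF and the proteasome, with MG132, which spares CPAF.

If cleavage survives verified denaturing lysis, run a time course with imaging, since late inclusion rupture can release CPAF into cells. Any effect of Z-WEHD-fmk on bacterial growth or Golgi fragmentation also needs independent evidence before you attribute it to caspases or golgin-84 cleavage.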